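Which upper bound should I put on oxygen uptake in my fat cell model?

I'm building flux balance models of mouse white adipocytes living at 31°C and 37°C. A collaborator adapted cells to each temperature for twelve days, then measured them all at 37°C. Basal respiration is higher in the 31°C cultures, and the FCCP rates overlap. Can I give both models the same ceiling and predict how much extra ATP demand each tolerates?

Cool-adapted adipocytes can show a higher FCCP maximum than controls at 31°C yet an equal one at 37°C, although their approximately 2.5-fold basal elevation persists at both. A shared ceiling could therefore build a false shortage of reserve into your predictions.

Ask for both cultures measured at both temperatures, corrected for rotenone/antimycin background and normalized to DNA. Judge adaptation within each assay temperature, then bound each model using its own cells' maximum at the temperature simulated. Independent confirmation is limited, so don't borrow a correction factor. Meanwhile, treat the 31°C ceiling as unknown.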